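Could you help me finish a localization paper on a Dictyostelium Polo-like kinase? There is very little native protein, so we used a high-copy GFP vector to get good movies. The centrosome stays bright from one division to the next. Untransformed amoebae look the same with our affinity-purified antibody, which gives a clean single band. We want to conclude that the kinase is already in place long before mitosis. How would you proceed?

I would hold that conclusion until you have watched the kinase at native levels. Your vector may drive it onto interphase centrosomes. Your antibody may label those centrosomes for another reason, by binding a structural protein that shares the kinase's position on the blot. The results could match even if the real visit lasts only minutes.

Put mNeonGreen at the end of the endogenous coding sequence, with no extra promoter, and verify it by genomic PCR. Expect a dimmer image. If it is unusable, switch to tandem mNeonGreen, since raising expression would defeat the experiment.

Add red tubulin and record random fields every 15 seconds, so that filming begins before cells enter mitosis. Time arrival and loss relative to interphase microtubule breakdown, anaphase and cytokinesis.

Provided growth, development and mitotic duration match the parent, base your conclusion on this line. Describe any dark interval as "not detectable," because a small pool could escape you. Antibody cross-reaction is plausible but unestablished, and staining depleted cells would test it.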